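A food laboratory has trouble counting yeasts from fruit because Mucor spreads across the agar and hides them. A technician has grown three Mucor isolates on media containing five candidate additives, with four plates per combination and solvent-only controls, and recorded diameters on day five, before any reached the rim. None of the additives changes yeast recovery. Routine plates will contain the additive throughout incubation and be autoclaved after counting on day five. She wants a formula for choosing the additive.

Choose the additive that gives the greatest percentage reduction in diameter across the three isolates. The formula follows from how a mold covers agar.

By counting day, an unrestricted colony has reached diameter C. On the additive it reaches T. The spread prevented is therefore C − T, and dividing by C puts fast and slow isolates on a common scale:

Inhibition = 100 × (C − T)/C.

A round colony hides an area of πT²/4. For any one isolate, higher inhibition thus always means more readable agar.

Nothing in these expressions says whether the hyphae are alive. That omission matters when selecting an antagonist to eliminate a crop pathogen, since a suppressed fungus may recover once the pressure lifts. There, regrowth on fresh medium must be measured too. Here the additive stays in place until the plate is counted and sterilized, so recovery never comes into play, and colony size is itself the outcome of interest.

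Average the replicates, check their agreement, and prefer the additive that keeps even the least sensitive isolate compact.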